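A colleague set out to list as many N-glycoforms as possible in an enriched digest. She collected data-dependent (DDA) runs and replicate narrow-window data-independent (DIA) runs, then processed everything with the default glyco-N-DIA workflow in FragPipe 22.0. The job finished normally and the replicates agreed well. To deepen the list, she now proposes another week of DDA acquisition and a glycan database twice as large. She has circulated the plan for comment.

The extra week should wait, because neither addition can complete this library. At export, the workflow drops every glycan lacking a UniMod identifier, however confidently it was identified. The cost can approach half of all identifications. Replicates still agree because they share the same omissions.

Her best move is to reanalyze the existing DIA spectra directly in Byonic, with mass and charge derived from MS1. Suitable settings are two precursors per scan, 10 ppm precursor error, 20 ppm fragment error and a 1% false discovery rate per run, followed by a requirement for repeat detection. Matches may roughly double. Submitting those spectra to MSFragger as DDA finds next to nothing, while preprocessing with DIA-Umpire reaches around a quarter of the direct depth.

She should also count unique peptide-glycan pairs before and after export and look up vanished compositions in the builder's UniMod table. If any are missing, her quantities describe a subset.

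Support for this ranking is narrow, and engines control errors differently, so key glycans need their Y ions and monoisotopic peaks checked.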